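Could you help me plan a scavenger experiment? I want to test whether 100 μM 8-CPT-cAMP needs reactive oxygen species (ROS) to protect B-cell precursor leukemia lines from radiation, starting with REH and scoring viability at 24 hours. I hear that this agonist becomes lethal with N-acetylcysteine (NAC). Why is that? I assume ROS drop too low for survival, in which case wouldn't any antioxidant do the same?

The pair does cause heavy apoptosis, even in unirradiated cells, but scavenging alone doesn't account for it. Calcium contributes, and so does the cAMP effector EPAC1 in NALM-6. The trigger is unsettled. The EPAC-selective analog 8-pCPT-2′-O-Me-cAMP also kills REH cells with NAC, so it could be EPAC activation or chemistry involving the chlorophenylthio group on both analogs.

You can proceed without resolving that. In REH, switching to 100 μM ascorbate eliminates the extra death that would otherwise pass for lost protection. Before extending to other lines, compare vehicle, each compound and both in unirradiated cells at matched pH. Keep the pair wherever the combination adds no propidium iodide uptake at 24 hours.

Use CellROX Green two hours after irradiation to find out whether ascorbate lowers your treatment's ROS, and change scavenger if it doesn't. Express killing as 1 − (irradiated viability / matched unirradiated viability). If ROS fall and the agonist still cuts killing by the same proportion, count that against dependence. If protection shrinks too, confirm with a second compatible scavenger.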